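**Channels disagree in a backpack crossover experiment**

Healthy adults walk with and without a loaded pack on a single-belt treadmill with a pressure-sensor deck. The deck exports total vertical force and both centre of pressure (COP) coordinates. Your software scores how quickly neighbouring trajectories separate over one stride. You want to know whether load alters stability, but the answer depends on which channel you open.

**Possible cause:** The default interval samples a different portion of each divergence curve. Expect vertical force to bend at around half to three quarters of a stride, lateral COP at one and a half to two strides, and fore-aft COP later. One stride thus mixes rise and plateau for force while truncating both COP rises. Switching to one step for signals that repeat every step will not solve this, since fore-aft COP is among them.

**Check:** Export mean log separation, y, and extend the tracking time until every channel levels off. The timings above were judged by eye from force plates, so verify them on your deck.

**Remedy:** Rescale each curve as q = [y − y(0)]/[max(y) − y(0)]. Find when q first reaches 0.1 and 0.9, then regress the original y on strides between those times. Repeat with slightly different cutoffs and tracking times.

**Cautions:** Avoid this rule when gradual creep accounts for most of the height. It has no demonstrated reliability advantage, and channels may truly respond differently. Keep the default scores for literature comparisons.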